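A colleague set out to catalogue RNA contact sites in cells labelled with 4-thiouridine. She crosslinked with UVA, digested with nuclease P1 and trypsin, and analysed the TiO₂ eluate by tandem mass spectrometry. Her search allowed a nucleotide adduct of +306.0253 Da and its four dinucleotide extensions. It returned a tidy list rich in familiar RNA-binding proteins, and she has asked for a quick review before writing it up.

Building the list from P1's known products, with one phosphate per nucleotide, is what nearly everyone would do. However, it leaves out what may be the largest class: a mononucleotide with a second phosphate, 4-thio-UMP − H₂S + HPO₃, at +385.9916 Da. None of her five masses covers it, and plausible protein names reveal nothing about the spectra left unmatched. She should repeat the analysis as follows.

1. Put +385.9916 Da beside +306.0253 Da, however short the final list becomes.

2. Explore before pruning. Retain the C, U, A and G extensions (+611.0666, +612.0506, +635.0778 and +651.0727 Da), and try additions of HPO₃ (+79.9663 Da) and H₂S (+33.9877 Da). Remove poorly supported options to limit false hits.

3. Specify cleavable adducts. Compare remnant sets drawn from the intact adduct, its phosphate-loss products, the base (+94.0167 Da) and complete loss. Adopt the set yielding the most spectrum matches at 1% false discovery rate.

4. Let every amino acid carry the crosslink, and set the missed-cleavage limit to two or more. Peptides linked through lysine or arginine nearly always contain an uncut site.

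5. Exclude protein phosphorylation from the crosslink search, but examine the fragments. Precursor mass cannot distinguish the diphosphate from a monophosphate on a phosphopeptide, so several ions should show that serine, threonine and tyrosine are unphosphorylated.

6. Process a matched sample with lambda phosphatase, which works well on proteins and poorly on nucleotides. A separate search should show that most ordinary phosphopeptides have gone. If the diphosphate holds up, the extra phosphate is probably on the nucleotide, whereas its disappearance points to phosphopeptides. Individual sites still depend on step 5.

Her write-up should give her own adduct frequencies. The diphosphate's prevalence has not been widely confirmed, its source is uncertain, and another nuclease or enrichment could shift the balance.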